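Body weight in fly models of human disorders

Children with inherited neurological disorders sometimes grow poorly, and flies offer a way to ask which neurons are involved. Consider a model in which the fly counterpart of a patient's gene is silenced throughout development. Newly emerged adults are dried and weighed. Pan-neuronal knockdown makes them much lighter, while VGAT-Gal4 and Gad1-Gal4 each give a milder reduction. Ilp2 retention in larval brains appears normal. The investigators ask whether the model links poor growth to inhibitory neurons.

Test the insulin-producing cells (IPCs) directly, and remove them from the VGAT-Gal4 pattern, before naming a transmitter class. Weight at emergence largely records larval growth. At that stage the standard VGAT-Gal4 labels these growth regulators and Gad1-Gal4 does not. The two patterns differ, and neither is wholly GABA-positive, so equally light adults can result from defects in different neurons. Normal Ilp2 retention leaves this possibility open, as IPCs seem to have ways of influencing size besides insulin-like peptides.

Begin by crossing each driver to a reporter and staining for GABA and Ilp2, covering the period when growth first falls behind. Adult patterns must be checked separately and cannot stand in for larval ones. Next, silence the gene with Ilp2-Gal4 in parallel with the other drivers, keeping male and female weights apart. Light adults would implicate IPCs, with the reservation that Ilp2-Gal4 is weakly active in some nerve cord neurons.

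The central experiment places Ilp2-LexA and LexAop-Gal80 in animals carrying VGAT-Gal4 and the RNAi. Measure the deficit against matched controls with and without this protection. Its disappearance implicates IPCs, its reduction suggests several sites, and its persistence points to other cells. Conventional Gal80 controls cannot make this distinction, since an effect in any brain neuron should be blocked by pan-neuronal Gal80 and spared by tsh-Gal80.

Verify protection by staining IPCs for the restored protein. Allow for incomplete protection in around one larva in five, enough to leave a misleading residual deficit. If Ilp2-Gal4 and Gad1-Gal4 both give partial effects, use them together. A larger deficit nearing the pan-neuronal one supports additivity.

The functional basis for this approach is a single gene, and subtraction from VGAT-Gal4 is an extension, so the crosses must decide each case. Even if IPCs are excluded, attributing the defect to GABAergic neurons requires an intersectional experiment validated by GABA staining.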